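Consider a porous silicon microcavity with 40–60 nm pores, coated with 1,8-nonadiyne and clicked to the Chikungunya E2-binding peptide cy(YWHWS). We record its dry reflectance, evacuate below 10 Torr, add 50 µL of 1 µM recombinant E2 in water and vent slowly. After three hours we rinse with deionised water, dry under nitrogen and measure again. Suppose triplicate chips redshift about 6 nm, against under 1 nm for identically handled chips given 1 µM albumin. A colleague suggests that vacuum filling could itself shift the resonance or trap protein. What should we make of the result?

A dry-to-dry redshift means that material has been added to the pores. Evacuation merely removes air so that water can enter, and any lasting effect of pressure, wetting or drying should appear equally on the albumin chips. To explain the result, it would have to approach 6 nm, yet the controls shift by under 1 nm.

Trapping cancels only if the two proteins behave comparably. Both are far smaller than the 40–60 nm pores, both are supplied at 1 µM, and albumin is somewhat heavier, so simple entrapment should not favour E2 more than sixfold. Albumin also adsorbs readily to hydrophobic surfaces, making it a reasonable test of stickiness.

Charge cancels less well, because albumin is negative near neutral pH, E2 is probably more positive, and water provides little screening. This could contribute if oxidation has left many negative sites, although the nonadiyne layer limits their formation and the peptide carries little charge.

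The shift is best read as selective E2 capture relative to albumin, with vacuum filling an unlikely explanation. Attributing that selectivity specifically to the YWHWS sequence would take an unrelated-peptide chip, but the colleague's objection is already answered by the existing control.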